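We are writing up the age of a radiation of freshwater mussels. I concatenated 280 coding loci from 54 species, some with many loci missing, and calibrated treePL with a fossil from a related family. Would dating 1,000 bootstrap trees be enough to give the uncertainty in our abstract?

Dating bootstrap trees is standard, but all 1,000 would inherit your alignment and filtering decisions. Those can change the radiation's depth relative to the calibrated node, moving its age far outside the interval even when relationships hold.

Align the loci two ways, one respecting codons. Filter each at 15%, 50% and 80% of loci per species, preserving the taxa that define both nodes. Using the same fossil, recalculate branch lengths, cross-validate smoothing and date replicates for every matrix. Put the resulting sensitivity range in your abstract, with the best-quality dataset's estimate.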